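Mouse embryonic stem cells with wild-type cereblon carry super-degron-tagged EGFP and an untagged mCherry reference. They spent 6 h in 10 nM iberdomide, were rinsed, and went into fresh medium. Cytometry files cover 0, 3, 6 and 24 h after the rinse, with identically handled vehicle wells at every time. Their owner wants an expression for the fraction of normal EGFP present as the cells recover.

Most people would normalize to vehicle and read the rise as recovery, which is right here. That reading misleads after 0.1–1 μM, when a 3 h rise reverses by 6 h despite another wash. These cells received 10 nM, which depletes almost as quickly and lets recovery persist.

Measured green is background plus a term proportional to tagged protein, while red tracks expression. Thus R = (green − background)/red, using geometric means from mCherry-positive cells, measures protein per unit of expression. The desired fraction is R(treated)/R(vehicle). Expect roughly 0.7 from 3 h through 24 h.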